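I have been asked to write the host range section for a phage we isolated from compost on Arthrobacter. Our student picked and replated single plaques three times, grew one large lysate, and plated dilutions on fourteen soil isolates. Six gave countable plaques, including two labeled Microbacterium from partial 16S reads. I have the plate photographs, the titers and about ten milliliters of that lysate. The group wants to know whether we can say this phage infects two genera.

A plaque shows that something replicated, but it does not identify what. Even after three rounds of picking, a stock can hold two unrelated phages, perhaps because particles stick together or the host releases a prophage. How often this happens is unclear. If it happened here, our table pools two host ranges, and neither phage need cross a genus boundary. I therefore need to examine the very lysate that went on those plates.

1. I will sequence it, assemble the reads de novo, and inspect every well-covered contig, since keeping only the largest could discard a second genome. I will check reads across suspicious joins for misassembly and look for mixed bases, which can reveal close relatives collapsed together.

2. I will measure capsids and tails on many intact particles by electron microscopy, looking for size groups before averaging. I must measure whole tails, because contracted sheaths can imitate a second type.

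3. If there are two genomes and two particle types, I will find each tape measure gene. Its length roughly tracks tail length, so tail A / tail B should approximate gene A / gene B. The pairing is provisional and needs a difference well beyond my measurement scatter. It fails for similar tails or tailless phages.

4. I will pick plaques from all six hosts and identify them by genome-specific PCR, with uninfected lawn as a control. The Microbacterium plaques matter most, since the claim needs the same genome to grow in both genera. If the stock is mixed, I will try separating its members on different hosts, then verify and retest each.

5. I will confirm the host identities, because partial 16S reads can fit several genera.

One genome, one particle type and matching plaques would support the claim, although a rare contaminant could escape notice. Meanwhile, my draft will say that the plaque-purified lysate formed plaques on six isolates and that its purity was not independently confirmed.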